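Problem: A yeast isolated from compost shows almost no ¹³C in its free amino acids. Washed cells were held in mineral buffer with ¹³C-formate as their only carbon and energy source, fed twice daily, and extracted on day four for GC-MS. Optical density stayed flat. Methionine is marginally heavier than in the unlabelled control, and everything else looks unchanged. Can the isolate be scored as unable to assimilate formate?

Not yet. Repeat the incubation and harvest at about 24 hours. Free amino acids turn over, so they can gain label and lose it again despite feeding. The probable cause is starvation: formate yields only one NADH, assimilation stalls, and unlabelled biomass carbon dilutes the pools.

1. Run replicate labelled and unlabelled suspensions, restoring formate to 30 mM every 5 to 12 hours.
2. Assay formate before each feed. Consumption is (concentration after the last feed − current concentration)/(hours × cell density). Harvest early if it drops sharply.
3. Quench in 60% methanol at about −27 °C, filter quickly, and extract in hot 75% ethanol.
4. Correct for natural isotopes other than the metabolite's own carbons. Keep fragments whose controls match theory within 5%.
5. Look for a fall in the unlabelled (M+0) fraction exceeding both control error and replicate scatter. Start with serine and methionine fragments lacking the carboxyl carbon, which refixed CO₂ can label.

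This timing rests on limited evidence from Komagataella phaffii, so check your isolate with extra samples at 2 and 72 hours.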